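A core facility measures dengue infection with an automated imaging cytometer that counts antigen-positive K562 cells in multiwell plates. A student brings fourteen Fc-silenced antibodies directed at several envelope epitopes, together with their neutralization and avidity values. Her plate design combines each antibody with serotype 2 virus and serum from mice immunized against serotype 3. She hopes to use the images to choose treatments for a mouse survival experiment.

**1. What would a quick ranking from these plates get wrong?**

It could label useful antibodies as failures. A treatment seems to act partly by competing with the enhancing antibodies, whose repertoire differs between mice and people. An antibody that loses against mouse serum may still protect against human serum, whichever instrument counts the cells. Falling back on neutralization or avidity would not fix the ranking, because these follow protection within an epitope class but poorly between classes.

**2. How should she set up and analyze the plates?**

Above all, she should include human sera from several donors convalescing from primary infection with serotype 1, 3 or 4. Each donor needs separate wells and a titration to identify peak enhancement. Using that dilution, she incubates serum with virus for 30–45 minutes, follows with candidate for a similar interval, and then adds cells. Candidates are diluted in twofold steps from 2,000 ng/mL. After 48 hours, she images the plates and calculates:

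Relative infection = percentage positive with serum and candidate ÷ percentage positive with that serum alone.

Values under about 0.5 at 1,000 ng/mL flag likely protectors. This boundary comes from sparse flow cytometry data, so it needs checking on the imager and cannot justify rejection alone.

**3. When may she remove a candidate?**

She may do so when it fails in mice given the same human sera, ideally from at least two donors. After piloting each serum's dose, she gives serum a day before sublethal challenge and each candidate a day afterward. Recipients of nonimmune human serum or a known protective antibody should survive, while enhanced mice receiving a nonbinding Fc-silenced antibody should reach humane endpoints. She then compares imaging with survival for each serum and revises the boundary if necessary. Mouse serum remains an optional, tougher ranking test. Even success with human serum has limits, since passive transfer resembles infant disease and may not represent secondary infection.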